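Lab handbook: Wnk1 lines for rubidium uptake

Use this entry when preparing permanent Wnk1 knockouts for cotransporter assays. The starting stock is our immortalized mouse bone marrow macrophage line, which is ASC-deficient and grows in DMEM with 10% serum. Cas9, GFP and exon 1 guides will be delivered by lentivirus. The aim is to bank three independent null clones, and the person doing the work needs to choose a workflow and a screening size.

Most people would transduce, sort and screen single-cell clones, and that is the right approach here. It fails for Wnk1 when macrophages of this type have an intact NLRP3 inflammasome, leaving only wild-type and heterozygous clones. That failure requires ASC, which our stock lacks.

1. Transduce the stock as usual, with a control guide in a parallel well. This gives you comparison cells with the same background and handling.
2. Sort single GFP-positive cells, because fluorescence identifies those that received the vector.
3. Expand about 36 clones. Around a fifth should be null, so this number leaves some margin over the three required.
4. Sequence the target in each clone, since an unedited or in-frame allele can still supply working protein.
5. Blot the candidates to confirm that the protein is gone. WNK1 is large, so use a 4–20% gradient gel and a 16-hour transfer at 20 V and 4 °C.
6. Freeze three confirmed nulls at early passage to preserve a reference stock, and proceed to the uptake assays.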